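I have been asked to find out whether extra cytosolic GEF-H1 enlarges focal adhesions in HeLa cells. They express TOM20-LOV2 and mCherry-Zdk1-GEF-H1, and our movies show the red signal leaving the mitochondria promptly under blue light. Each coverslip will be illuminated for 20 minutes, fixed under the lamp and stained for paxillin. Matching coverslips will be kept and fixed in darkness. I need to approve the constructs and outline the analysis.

Is there any reason to replace this anchor? Plain TOM20-LOV2 tends to aggregate, and it can release GEF-H1 normally yet take it back poorly. That matters whenever an experiment relies on darkness to bring the cytosolic level down again. For such a job I would consider the anchor with moxBFP between coiled-coil linkers, and I would verify recapture in every cell.

These coverslips are fixed with the lamp still on, however, and the controls are never lit. Nothing has to return to the mitochondria. This is a one-way increase, for which the plain anchor suffices, and the movies already show that release works.

I will approve the constructs as they are. There is no need for recovery scores or for extra cells to cover failed recapture. I will handle the dark controls under red light, include cells without the GEF-H1 construct to check for effects of illumination itself, and stain everything together. Then I will segment paxillin with the same settings throughout, calculate mean adhesion area per cell, and compare lit with dark coverslips across independent experiments.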